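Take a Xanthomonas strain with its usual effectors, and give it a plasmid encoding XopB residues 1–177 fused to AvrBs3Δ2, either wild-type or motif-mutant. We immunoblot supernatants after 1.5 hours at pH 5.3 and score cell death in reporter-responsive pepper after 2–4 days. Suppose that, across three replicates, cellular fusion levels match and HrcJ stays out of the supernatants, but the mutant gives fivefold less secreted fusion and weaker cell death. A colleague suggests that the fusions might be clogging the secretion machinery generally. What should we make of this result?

We first ask whether clogging could produce a difference between the two strains. Both fusions carry the same bulky reporter and accumulate equally, so any burden from that cargo should be shared, yet the wild-type fusion is exported and triggers cell death. The motif change would itself have to create a plug, which is unlikely, since jamming typically comes from a domain that resists unfolding. Matched cellular levels also argue against instability, and the absence of HrcJ from supernatants argues against lysis. We therefore conclude that the motif promotes efficient secretion of the XopB fusion, with the weaker cell death indicating correspondingly reduced delivery into pepper cells.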